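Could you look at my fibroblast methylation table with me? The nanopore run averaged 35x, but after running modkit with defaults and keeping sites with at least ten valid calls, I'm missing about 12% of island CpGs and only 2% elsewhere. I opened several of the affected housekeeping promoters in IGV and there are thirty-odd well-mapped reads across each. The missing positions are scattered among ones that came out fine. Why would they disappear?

Most likely the confidence filter is pushing them under your cutoff. By default, modkit reports strands separately, so 35x becomes about 17x, and it discards roughly the least confident 10% of calls. Failures concentrate at particular island CpGs, so extra depth may rescue few. IGV still shows the reads.

Look up the missing positions in the bedMethyl before your cutoff:

- If failed calls (column 16) are high, set `--filter-threshold` slightly below the logged value, accepting noisier calls, or try another caller. Running one promoter with `--no-filtering` will confirm the cause.
- If the strands together reach ten valid calls (column 10), rerun with `--cpg --combine-strands --ref genome.fa`. I'd do this anyway, then recount losses inside and outside islands.
- If mismatches or no-calls (columns 17 and 18) dominate, try basecalling with a current SUP model.

For remaining gaps, pool counts across each island before applying your cutoff. Losses may favour unmethylated sites and inflate island averages, so check against bisulfite data if available.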